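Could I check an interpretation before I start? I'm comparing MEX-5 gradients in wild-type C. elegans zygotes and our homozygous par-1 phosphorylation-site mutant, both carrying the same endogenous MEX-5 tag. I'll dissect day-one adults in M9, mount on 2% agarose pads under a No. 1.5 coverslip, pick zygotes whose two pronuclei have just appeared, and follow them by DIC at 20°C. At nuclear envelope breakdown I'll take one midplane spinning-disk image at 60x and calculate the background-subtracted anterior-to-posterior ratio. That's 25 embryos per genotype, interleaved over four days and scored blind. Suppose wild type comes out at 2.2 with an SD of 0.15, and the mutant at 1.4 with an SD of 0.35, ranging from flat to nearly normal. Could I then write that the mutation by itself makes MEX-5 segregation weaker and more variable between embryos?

The difference would be far too large for sampling error with 25 embryos per genotype. Interleaving and blind scoring deal with day effects and scorer bias, and imaging at nuclear envelope breakdown matches the stage. A single midplane adds noise, but the tight wild-type distribution suggests too little to explain a range from flat to nearly normal. The tag is shared and supports a good gradient in wild type, so the comparison is fair within that background.

The words "by itself" claim more, because every embryo would have built its gradient under a coverslip. A standard agarose pad mount compresses the zygote, and selecting embryos as the pronuclei appear means that this compression spans essentially all of polarization. Flattening changes cell geometry and can alter cortical flow. Wild type tolerates it well, but polarity is supported by partly redundant mechanisms, and a par-1 regulatory mutant could have lost some of that tolerance. Identical mounting therefore does not guarantee an identical effect of mounting.

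The proposed result cannot exclude this. An intrinsically unreliable gradient would give a lower mean and wider spread, but so would a nearly normal gradient that is sensitive to compression, since deformation varies with egg size, pad and liquid volume. The tight wild-type values would look reassuring in either case, and more embryos on the same pads would only reproduce the ambiguity. This is a risk rather than a prediction, as variable defects are also common in partial loss-of-function mutants, but it bears directly on both halves of the intended sentence.

Separating the readings requires only a different mount. Embryos are typically about 30 µm thick, so spacers of around 45 µm would leave them uncompressed, with buffer, temperature and imaging unchanged.

The sentence would not yet be justified by the pad data alone, and that judgment is fairly firm. The experiment should go ahead with roughly a dozen additional embryos per genotype mounted without compression during the same sessions. If the lower mean and wider spread persist, the claim can be written with good confidence. If the mutant moves toward wild type, the supported conclusion is that the mutation makes MEX-5 segregation sensitive to mounting conditions.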